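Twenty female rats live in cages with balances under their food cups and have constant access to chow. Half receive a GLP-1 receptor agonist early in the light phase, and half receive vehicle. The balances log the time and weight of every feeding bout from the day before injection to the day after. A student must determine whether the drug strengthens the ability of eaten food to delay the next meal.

**Question 1. Why is it inadequate to divide each interval by the preceding meal's weight?**

The rat responds to what is in its gut, including earlier food, so the latest meal is a poor measure of fullness. Moreover, part of any interval is baseline waiting. Division combines that with the delay caused by food, tending to exaggerate satiety after small meals and understate it after large ones.

**Question 2. What should the student calculate in its place?**

She should estimate fullness x under the emptying rule dx/dt = −k√x. Beginning at zero after a long pause before injection, she works through every bout, continuing across lighting changes:

x_start = max(0, √(previous x_end) − k × gap/2)²

x_end = x_start + grams

The gap is the time since eating last stopped. One k serves both groups. It equals 2√x₀/T if x₀ grams clear in time T, or it can be chosen to predict held-out vehicle intervals best.

For practice, take k = 0.02 with grams and minutes. A rat holding 4 g retains (2 − 1)² = 1 g after 100 minutes. If it then eats 1.5 g, its next interval is paired with 2.5 g.

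**Question 3. How does she test the drug and check her conclusion?**

She fits all complete post-injection intermeal intervals with `interval ~ fullness * group + (1 | animal)`, separately for light and dark, adding random slopes if estimable. The intercept represents baseline waiting and the slope represents added delay per gram. She compares slopes and predicted intervals at matched fullness.

Next, she overlays a moving average, compares prediction errors with the ratio's, and refits at 0.5k and 1.5k. Scatter will be wide, but mean daytime control intervals should roughly follow 2√x/k. Meal termination needs its own logistic regression of whether a bout ends the meal on fullness.

Finally, these drugs can slow emptying, so claiming greater sensitivity to fullness requires measuring emptying independently.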